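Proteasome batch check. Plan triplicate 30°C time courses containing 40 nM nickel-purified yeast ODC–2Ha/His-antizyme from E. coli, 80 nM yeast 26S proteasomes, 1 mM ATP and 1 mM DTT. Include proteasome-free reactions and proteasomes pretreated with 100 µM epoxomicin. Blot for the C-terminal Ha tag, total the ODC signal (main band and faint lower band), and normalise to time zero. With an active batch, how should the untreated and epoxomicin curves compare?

The blot measures how much ODC still carries its C-terminal tag. Antizyme exposes the N-terminal degron of yeast ODC, allowing degradation without ubiquitin, so bacterial expression and the C-terminal tag are both suitable.

One concern is that clipping of the tag by a contaminating protease could mimic degradation. However, an E. coli protease would also act in the proteasome-free reaction, and one from the proteasome preparation would generally resist epoxomicin. The faint lower band probably represents N-terminally shortened ODC. Even if it is stable, it would add only a small floor to the total.

Another concern is incomplete inhibition, since epoxomicin prefers the chymotrypsin-like site and the other sites can sustain proteolysis. At 100 µM, over a thousand times the proteasome concentration, pretreatment should also substantially inhibit those sites. Residual activity might cause a slow decline, but is unlikely to erase the difference.

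With an active batch, the untreated ODC signal should therefore fall progressively, probably over tens of minutes as a rough estimate. The epoxomicin curve should remain clearly higher, staying near its starting value or declining slightly, close to the proteasome-free control. That separation demonstrates proteasome-dependent degradation.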